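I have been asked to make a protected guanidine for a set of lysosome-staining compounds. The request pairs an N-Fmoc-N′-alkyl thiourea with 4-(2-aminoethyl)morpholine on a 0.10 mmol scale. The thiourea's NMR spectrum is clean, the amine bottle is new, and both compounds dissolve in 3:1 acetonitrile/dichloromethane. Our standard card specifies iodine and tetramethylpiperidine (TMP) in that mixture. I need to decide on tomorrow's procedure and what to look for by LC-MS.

The word morpholine makes me check which nitrogen reacts. When a morpholino ring NH has to attack the carbodiimide, TMP, another secondary amine, takes a share despite being crowded. Its adducts then dominate the side products, and I would switch to a generous excess of N-ethylmorpholine.

Here, though, the ring nitrogen already carries the aminoethyl chain. It is tertiary and cannot give a stable guanidine. The reacting group is the primary amine at the end of that chain, and iodine with TMP works for primary amines. I will follow the card.

1. I will dry the glassware and use dry solvent, so that water does not divert the intermediate to a urea.
2. I will put 0.11 mmol of the amine into about 3 mL of 3:1 acetonitrile/dichloromethane. Everything dissolves, so I have no reason to alter the mixture.
3. I will add iodine, TMP and the 0.10 mmol of thiourea in the card's order, keeping its TMP loading. About 30 mg of iodine, or 0.12 mmol, is a reasonable first charge.
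4. I will let it stir at room temperature and inject samples at 15, 30 and 60 minutes, allowing longer if thiourea persists.
5. I will evaporate, take the residue into ethyl acetate and wash out the iodine with aqueous thiosulfate. My product is basic, so I will save the aqueous layer until I know where it is.
6. I will concentrate, purify and record an NMR spectrum and the isolated yield.

For LC-MS, my target's neutral mass is the sum of the two partners less 33.99 Da. I need to see that species, since an empty thiourea trace only shows consumption. I will also search for the urea, 15.98 Da below the thiourea, and for deprotected material, 222.07 Da below the target. These are my ordinary checks for a new substrate, and this first small batch will serve as its pilot.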